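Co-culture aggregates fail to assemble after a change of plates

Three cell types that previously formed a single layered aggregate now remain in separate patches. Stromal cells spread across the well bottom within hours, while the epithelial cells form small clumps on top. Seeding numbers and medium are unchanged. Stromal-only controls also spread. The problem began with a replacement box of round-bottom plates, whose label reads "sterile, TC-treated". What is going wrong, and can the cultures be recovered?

The replacement plates are almost certainly the cause. "TC-treated" means the plastic has been modified to encourage attachment, whereas aggregation needs a non-adhesive surface. The stromal cells grip the plastic before they can compact with the other cells, leaving the epithelial cells to clump on top. The spreading in stromal-only controls fits this.

Switch to round-bottom plates labelled ultra-low attachment or cell-repellent, ideally the original product from your order records. Untreated plastic alone may still let stromal cells attach, especially in serum. Keep the numbers and medium unchanged, and spin at 100 to 200 g for two or three minutes after seeding. To confirm, seed one suspension into both plate types, and expect aggregates in the low-attachment wells within a day or two.

If you can't wait for delivery, coat the wells with poly-HEMA, about 12 to 20 mg/ml in 95% ethanol, dry completely and rinse. A commercial anti-adherence rinse is quicker, though more dependable on untreated plastic. Test either with stromal cells overnight.

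The existing cultures won't assemble where they are, but can often be rescued if only a day or two old. Dissociate gently with Accutase or TrypLE, pool, check viability and reseed in low-attachment wells. The cell ratios may have drifted, so use these for pilot work and start afresh for quantitative comparisons.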